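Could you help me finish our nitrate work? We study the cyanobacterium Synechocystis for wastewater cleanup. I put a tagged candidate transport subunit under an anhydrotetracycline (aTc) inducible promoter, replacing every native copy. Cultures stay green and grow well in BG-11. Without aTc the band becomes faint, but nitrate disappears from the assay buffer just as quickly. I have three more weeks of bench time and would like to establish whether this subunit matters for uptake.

Spend the first week on the strain you started from. Your induced cells may already import nitrate slowly, because the promoter may underproduce the subunit or the tag may disturb it. BG-11 contains enough nitrate that growth could look fine anyway. I cannot predict whether this has happened, and your present comparison would cancel such a defect.

Grow the parent and engineered strain with and without aTc, matching light and growth phase, and measure initial nitrate uptake per cell. Divide the induced rate by the treated parent's rate to obtain your baseline. Next divide the uninduced rate by the induced rate. Multiply these ratios to find how much normal activity survives, provided aTc leaves the parent unchanged, and attach confidence intervals.

If the baseline is low, your matching rates mean that both cultures are impaired. Use the remaining time to titrate aTc, check independent clones and compare abundance using an antibody to the native subunit. If the baseline is near one, the subunit could be in excess, redundant or uninvolved. Either way, begin a deletion strain.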